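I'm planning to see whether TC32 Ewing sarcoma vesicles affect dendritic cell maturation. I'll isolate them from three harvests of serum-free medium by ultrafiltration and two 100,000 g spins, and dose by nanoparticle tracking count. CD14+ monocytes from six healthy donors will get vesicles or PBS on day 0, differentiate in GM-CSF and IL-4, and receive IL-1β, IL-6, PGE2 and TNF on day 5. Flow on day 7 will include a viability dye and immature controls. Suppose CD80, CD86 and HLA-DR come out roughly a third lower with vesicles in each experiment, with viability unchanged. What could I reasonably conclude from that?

Your PBS control never passes through the isolation, so I would first ask what those steps add. Ultrafiltration membranes can carry glycerol or preservative, and they concentrate medium proteins and soluble tumour products along with vesicles. Two pelleting steps, though, should dilute soluble material by roughly a thousandfold or more before it is diluted again in culture, so meaningful carryover is unlikely. Spinning can also pellet protein aggregates, which particle tracking counts as it does vesicles. That limits claims about potency per vesicle and the identity of the active component, but leaves the comparison intact. Serum-free collection removes the problem of bovine vesicles.

Endotoxin from tubes, filters or buffer deserves more thought, because small amounts on day 0 can alter monocyte differentiation and blunt later maturation. It would have to enter all three preparations at active levels while sparing the control PBS. That is unlikely with pyrogen-free handling and clean cultures, and an endotoxin assay on the preparations would cheaply confirm it.

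At the other end, the cytokines, PGE2 and its solvent, harvesting and staining are shared by both arms. Vesicles could conceivably interfere with antibody binding, but a dose given seven days earlier is unlikely to mask a third of three different markers after washing. Unchanged viability argues against toxicity, and your immature controls show whether the cocktail worked.

You could reasonably conclude that TC32 vesicle preparations, present from the start of differentiation, reproducibly reduce the mature phenotype of monocyte-derived dendritic cells without reducing viability. Because exposure starts on day 0, the effect could lie in differentiation, in the response to the cocktail, or in both. Attributing it strictly to vesicles would take a depleted or further purified preparation, and claiming weaker T-cell stimulation would take a functional assay.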